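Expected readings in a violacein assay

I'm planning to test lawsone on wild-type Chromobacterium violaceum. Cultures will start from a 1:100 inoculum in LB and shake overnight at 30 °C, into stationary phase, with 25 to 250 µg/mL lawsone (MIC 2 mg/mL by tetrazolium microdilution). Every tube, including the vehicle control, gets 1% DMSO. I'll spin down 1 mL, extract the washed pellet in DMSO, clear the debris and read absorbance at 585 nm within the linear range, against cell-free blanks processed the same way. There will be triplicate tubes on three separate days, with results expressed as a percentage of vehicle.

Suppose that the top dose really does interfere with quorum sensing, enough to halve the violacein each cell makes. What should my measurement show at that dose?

The obvious expectation is a blank-corrected absorbance about half that of the vehicle control. Your extraction measures the violacein in the cells from 1 mL of culture, which is the amount per cell multiplied by the number of cells. Within the linear range, halving the first halves the reading, provided that the second stays about the same.

What could undo this is lawsone also reducing the number of cells. If the treated cultures reached only 60% of the control density, for example, you would read 30% of vehicle and overestimate the effect on signalling. That would require substantial growth inhibition persisting until harvest. Your top dose of 250 µg/mL is only one eighth of the MIC, however, and the cultures grow overnight into stationary phase. A modestly longer lag or slower doubling has time to wash out as both cultures approach the density that the medium supports. A small difference in yield is possible, but it would move the result only a little: 10% fewer cells would give 45% instead of 50%.

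The rest of the comparison is well matched. Every tube has the same DMSO concentration, and although lawsone is coloured, it absorbs mainly at shorter wavelengths than 585 nm. Washing the pellet and subtracting the processed blanks should leave little contribution from it.

The straightforward expectation therefore holds. At 250 µg/mL, you should measure roughly 50% of the vehicle value, with some scatter among the three days. If the vehicle extract reads 0.80 after blank subtraction, expect the treated extract to read about 0.40.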